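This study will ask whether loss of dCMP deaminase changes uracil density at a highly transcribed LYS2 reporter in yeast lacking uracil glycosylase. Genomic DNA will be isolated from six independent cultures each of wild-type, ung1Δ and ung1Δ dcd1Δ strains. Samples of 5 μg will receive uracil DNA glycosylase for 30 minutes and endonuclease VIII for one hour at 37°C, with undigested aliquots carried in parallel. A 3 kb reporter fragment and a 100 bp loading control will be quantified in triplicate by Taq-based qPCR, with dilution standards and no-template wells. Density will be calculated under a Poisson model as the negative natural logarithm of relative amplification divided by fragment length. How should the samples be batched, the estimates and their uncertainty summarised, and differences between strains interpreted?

Let's start with what we measure: the fraction of strands that survive digestion. Could primers or length distort it? Each digested sample is compared with its own undigested aliquot using the same primers, so fixed amplification differences largely cancel, and the standards supply the efficiencies. Misjudging the per-cycle amplification factor as 1.9 when it is 1.8 would scale densities by about 9%, but similarly in every strain. That would not create a strain difference. Taq also reads through uracil, provided our mix contains no UNG.

Endonuclease VIII additionally cuts abasic sites and oxidised pyrimidines. This would matter if the background approached the ung1Δ signal, but the wild type lets us estimate it, and matched handling should keep it similar across strains.

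So we can proceed with six blocks, each containing one culture of every strain, harvested at matched density and extracted and digested together. We keep digested and undigested partners on one plate, average technical triplicates, and calculate one efficiency-corrected density per culture. Using 2.9 kb allows for damage in the short control, a correction of only about 3%. We retain negative estimates, plot all six values, and report means and 95% confidence intervals per kilobase of single strand, from a model including strain and block. Our main contrast is ung1Δ dcd1Δ minus ung1Δ. A decrease would support Dcd1 supplying dUMP that feeds dUTP, while an increase would suggest that reduced dTTP dominates. An interval spanning zero bounds the effect. Attributing any change specifically to transcription would need a repressed-reporter comparison.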